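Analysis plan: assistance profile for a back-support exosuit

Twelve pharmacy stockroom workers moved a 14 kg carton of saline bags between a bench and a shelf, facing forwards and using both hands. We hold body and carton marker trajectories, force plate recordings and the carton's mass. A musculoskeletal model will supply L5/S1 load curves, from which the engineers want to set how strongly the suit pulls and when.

Both settings depend on the lumbar peaks, so these will be verified first. Assigning each hand F = −(m/2)(a − g), from carton mass, acceleration and the gravity vector, imposes full weight while the bench or shelf still bears some. Peaks can come out up to about a quarter too high, early at pickup and late at placement. The suit would inherit those errors.

1. We will locate pickup and placement from carton height, quarter each handling phase, and label peaks in the outer quarters provisional.
2. We will require the maximum vertical pelvis residual, the model's artificial balancing force, to stay below 5% of peak net external force. The equivalent root-mean-square criterion also applies, but can pass despite brief spikes.
3. Before fixing any setting, we will record lifts with six-axis handle load cells and simultaneous ground reactions. The measured loads, transformed into laboratory coordinates, will replace the carton's mass in the model.

Evidence on this bias is limited and mixed, so we will compare both calculations on our own lifts and apply no blanket correction.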